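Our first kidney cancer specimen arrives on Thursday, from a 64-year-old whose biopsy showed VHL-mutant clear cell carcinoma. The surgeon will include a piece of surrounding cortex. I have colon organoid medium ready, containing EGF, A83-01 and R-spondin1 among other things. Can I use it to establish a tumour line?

Make a fresh batch that retains 50 ng/mL EGF but lacks A83-01 and R-spondin1. Those two help stray normal kidney cells compete, while renal tumours seldom require them. Most do require EGF, even with mutant VHL, so genotype is a poor guide. Check selectivity by growing tumour and cortex in full medium and with each factor removed in turn. At two weeks, look for omissions that preserve tumour counts but cut cortex counts relative to their controls. Overgrowth remains possible, so measure the VHL mutant allele fraction as you passage.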